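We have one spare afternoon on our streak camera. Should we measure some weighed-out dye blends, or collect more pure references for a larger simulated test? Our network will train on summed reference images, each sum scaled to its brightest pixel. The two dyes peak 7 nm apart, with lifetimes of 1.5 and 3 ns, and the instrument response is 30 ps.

Time resolution would worry most people, but 30 ps is ample for those decays. Consider instead that a simulated test inherits the assumptions of simulated training, so enlarging it strengthens confidence without challenging them. On protein blots, extra antibodies against one region can similarly keep endorsing a wrong band, probably through a shared cross-reaction.

In photon-counting data, networks like yours probably learn small spectral differences that real mixtures fail to reproduce, giving large biases that simulations miss. I suspect the same for streak images, though I can't say which dye would gain.

Measure the blends, covering low, middle and high fractions. Then train a second network on sums in which every wavelength's decay has been brought to equal height, omitting dim wavelengths with a fixed mask. Give each network the blends, processed like its training data. If my suspicion holds, the second should come closer to your weighed values.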